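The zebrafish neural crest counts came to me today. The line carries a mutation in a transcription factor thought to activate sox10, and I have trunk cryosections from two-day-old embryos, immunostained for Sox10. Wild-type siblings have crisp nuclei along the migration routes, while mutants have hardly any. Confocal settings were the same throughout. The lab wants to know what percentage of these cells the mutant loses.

I would be counting cells by a protein that the mutation probably turns down. A missing cell and a faint cell could look the same, and crisp sibling nuclei cannot tell me where faint ones drop out. I therefore need to tune the stain on mutants before calculating anything.

I will find a stage or site where mutant crest cells persist, using a marker or lineage label independent of sox10. On adjacent sections from there, I will try citrate retrieval, acetone, and citrate followed by acetone, alongside slides without primary antibody. The acetone step is 10 minutes at −20°C, with 10 minutes of air-drying before the block. Its support is narrow and concerns mouse PAX7, so it may do nothing for Sox10. It could also damage the epitope or a fluorescent lineage label.

Whichever preparation best shows specific mutant nuclei goes onto both genotypes. I will then count per tissue area and record brightness as a separate measurement. If independently identified crest cells remain Sox10-negative, I cannot convert the drop in staining into a percentage of cells lost.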